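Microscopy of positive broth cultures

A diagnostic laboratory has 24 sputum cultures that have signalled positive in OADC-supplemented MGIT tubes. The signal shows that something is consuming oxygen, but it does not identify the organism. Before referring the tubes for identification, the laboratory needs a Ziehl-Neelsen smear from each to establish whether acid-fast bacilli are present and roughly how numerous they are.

Fix these smears with heat followed by UV-C. After heat alone, much of a broth smear washes off during staining, so a positive culture can read negative. UV-C turns the albumin already supplied by OADC into an effective adhesive, probably by cross-linking it.

Spread 30–50 µL over a 1 cm circle, air-dry completely, and heat at 65°C for 2 hours. Then irradiate the slide, uncovered and smear side up, for 10 minutes in a crosslinker at about 3.5 mW/cm². Alternatively, allow at least 4 hours under the germicidal lamp of a closed biosafety cabinet. Stain as usual, treating the slide as potentially infectious throughout.

Lamps differ, so first test several exposures in triplicate from one culture, pairing each slide with a control shielded by dark paper. Count 100 fields at 1,000× on coded slides, and adopt the shortest exposure that retains plenty of well-stained bacilli.

Expect a redder background and more debris. Include uninoculated medium, because false-positive rates are unknown. UV can also weaken acid-fast staining, so sparse samples and direct specimens need separate validation.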